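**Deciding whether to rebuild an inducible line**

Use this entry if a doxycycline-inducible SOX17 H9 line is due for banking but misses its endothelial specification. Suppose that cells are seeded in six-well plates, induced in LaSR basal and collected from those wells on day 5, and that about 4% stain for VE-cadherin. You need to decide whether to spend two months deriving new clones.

Most people would raise the doxycycline, then blame the clone. Yet a working SOX17 H9 line can score this low when left unpassaged.

1. Start E8-maintained cells at 10% confluence in LaSR basal. Give 1 µg/mL doxycycline until day 3, then 5 µg/mL, which provides adequate induction.
2. **Replate half the wells on day 2.** Use Accutase for five minutes at 37°C, then seed 18,000 cells/cm² on iMatrix-511 with 5 µM Y-27632. This step matters most, bringing VE-cadherin positivity to nearly half.
3. Run matching wells in mTeSR and plain DMEM/F12, with uninduced controls throughout. Base medium strongly affects ETV2, though a benefit of DMEM/F12 for SOX17 is unproven.
4. If the specification includes CD31, add 25 ng/mL FGF2 to all wells from day 2. VEGF and EGF cannot replace it.
5. Feed daily. On day 5, count cells and score VE-cadherin, CD34 and CD31 separately, so that you can distinguish yield from purity.
6. If every condition stays low, verify SOX17 expression before rebuilding. If one meets specification, bank the line with that protocol.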